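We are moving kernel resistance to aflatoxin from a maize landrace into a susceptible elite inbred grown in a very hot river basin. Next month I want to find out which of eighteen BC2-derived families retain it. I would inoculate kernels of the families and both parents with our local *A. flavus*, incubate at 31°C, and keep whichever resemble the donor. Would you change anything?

Yes, I would test everything at 35°C too, especially the donor. A family could inherit its resistance perfectly and still fail in heat. Landrace kernels that keep aflatoxin low at 31°C can carry as much as a susceptible landrace at 35°C. Your donor may or may not do so, as the known case involves one accession and one isolate.

Condition undamaged living kernels to 25% moisture and inoculate at about 350,000 spores per gram. Give every family and both parents three 10 g flasks at each temperature for five days, with the elite inbred as the susceptible check. Then measure aflatoxin B1, because a family can resemble the donor in its low sporulation while filling with toxin.

Compare each family with its own 31°C value as well as with the inbred, since being slightly cleaner than a very susceptible parent means little. If the donor and its progeny all climb sharply toward the inbred, look for another donor. Otherwise, continue backcrossing with the families that hold toxin low at 35°C while the inbred stays high.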